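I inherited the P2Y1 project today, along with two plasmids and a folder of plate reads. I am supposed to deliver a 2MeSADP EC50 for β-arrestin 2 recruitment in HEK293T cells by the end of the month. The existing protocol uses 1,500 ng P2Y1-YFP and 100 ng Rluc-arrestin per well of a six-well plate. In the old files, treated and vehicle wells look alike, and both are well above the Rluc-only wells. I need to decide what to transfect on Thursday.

I should dilute the receptor plasmid about a thousandfold in steps before attempting another curve. P2Y1 has constitutive activity, and at 15:1 it could already be holding most of the available arrestin. That fits the raised vehicle signal. More 2MeSADP would not help if there is little left to recruit.

I will leave arrestin at 100 ng, provided the counts are reliable, and use 1,000, 300, 100, 30, 10, 3 and 1 ng receptor, plus a well with none. Empty vector will keep total DNA equal. It is tempting to stop at 1:1, but everything above that might be saturated. None of these amounts is a proven optimum.

Each batch needs three treatments, read at 15 minutes: vehicle, 10 µM 2MeSADP and 10 µM MRS2500. The inverse agonist matters because it tells me whether the baseline reflects receptor activity that can be switched off. I prefer it to MRS2179, which is roughly a hundred times less potent.

My spreadsheet will calculate YFP emission over Rluc emission, then net basal BRET as vehicle minus Rluc-only, and ΔBRET as drug minus vehicle. I will plot all three responses against receptor DNA. A high baseline that falls with MRS2500 and barely rises with agonist rules that dose out. I want the dose with the biggest positive agonist ΔBRET that holds up across transfections, and I expect it to be low. That is where I will measure the EC50. Any later MRS2500 curve belongs at the high end.

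Before trusting the choice, I need steady donor counts and a baseline that shrinks with dilution. Basal BRET should saturate against the YFP-to-Rluc expression ratio, unlike the weak linear signal from free YFP. I will also check the baseline with 0.2 U/mL apyrase, although it cannot replace dilution or fully exclude nucleotides released near the receptor. Whatever dose I choose applies only to these constructs and cells.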